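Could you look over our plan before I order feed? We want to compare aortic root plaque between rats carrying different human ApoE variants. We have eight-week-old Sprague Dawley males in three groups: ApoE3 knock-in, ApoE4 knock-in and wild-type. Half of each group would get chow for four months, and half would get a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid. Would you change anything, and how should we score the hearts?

Go ahead with the diet and schedule you propose. This formula is dangerous when lipoprotein clearance is badly impaired, as in ApoE knockout or ApoE2 rats. It can suddenly wipe out a knockout cohort in two weeks, apparently through pulmonary edema, which is why those animals need chow or a milder, piloted feed. Your ApoE3, ApoE4 and wild-type rats lack that severe defect and can tolerate four months on it. Results are not uniform between laboratories, so confirm through your routine welfare checks that your animals are doing well.

Randomize cages to diet within each genotype, and retain all three chow groups. At the end, freeze the aortic roots, collect ten sections about 180 µm apart through the valve, and stain them with Oil Red O. Paraffin processing would dissolve the lipid.

With the labels masked, calculate 100 × stained plaque area / root area for each section, then average to obtain one value per rat. Compare each genotype with its own chow group, and test whether the diet effect differs between variants. Rats resist plaque, so lesions may be slight.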